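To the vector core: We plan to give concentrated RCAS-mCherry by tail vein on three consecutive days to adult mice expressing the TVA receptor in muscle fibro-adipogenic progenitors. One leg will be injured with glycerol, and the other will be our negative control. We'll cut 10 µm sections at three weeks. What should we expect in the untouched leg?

Reply: An avian vector's entry into mouse cells is no obstacle, since you supply its receptor. Your control, however, treats a preference as a requirement. An inefficient process can still leave a visible result when exposure is heavy and repeated. RCAS favors dividing cells, but your mostly resting progenitors might acquire some label, which you could wrongly subtract as background.

In TVA-expressing satellite cells, this schedule can label enough cells without injury to score a knockdown, possibly because avian retroviruses don't depend strictly on mitosis. Labeled controls are over 95% Pax7+ and under 5% MyoD+ at three weeks, so extra MyoD and labeled fibers can reveal lost quiescence.

Labs report mixed results even there, and for your cells it is only a suspicion. Make injected mice lacking TVA your negative control. Then count the labeled fraction of progenitors in a few wholly uninjured TVA mice, giving EdU during dosing to see whether labeling favors cells that divided.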